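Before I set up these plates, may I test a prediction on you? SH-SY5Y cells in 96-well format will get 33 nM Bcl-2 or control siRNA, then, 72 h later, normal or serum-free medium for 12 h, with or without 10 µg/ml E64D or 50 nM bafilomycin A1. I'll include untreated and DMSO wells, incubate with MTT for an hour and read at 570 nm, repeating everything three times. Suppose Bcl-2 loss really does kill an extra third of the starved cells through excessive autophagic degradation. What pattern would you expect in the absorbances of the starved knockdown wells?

I'd expect the starved knockdown wells without inhibitor to read lowest, at roughly two-thirds of the starved control-siRNA wells after blank subtraction, with DMSO making little difference. E64D and bafilomycin should each bring the absorbance back up towards that of control-siRNA wells given the same drug, although probably not all the way.

My reasoning is that if excess degradation is doing the killing, slowing it should save cells. E64D inhibits lysosomal cysteine proteases, while bafilomycin prevents the acidification that lysosomal digestion depends on. E64D leaves other proteases working, so its rescue may be less complete.

I do wonder whether the drugs could shift the readings on their own, since bafilomycin can stress starved cells and affect how they handle MTT. To erase a full rescue, though, a drug would have to cost about a third of the signal. These are ordinary working doses for only 12 h, so I'd expect a smaller effect, particularly from E64D. Your control-siRNA wells also get the same drugs in both media, so any general toxicity or change in dye reduction appears there too and largely cancels when you compare within each treatment.

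So, in starved cells, look for a knockdown-to-control ratio of about 0.67 with vehicle, rising towards 1 with either inhibitor. I'd set up the plates as you've planned.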